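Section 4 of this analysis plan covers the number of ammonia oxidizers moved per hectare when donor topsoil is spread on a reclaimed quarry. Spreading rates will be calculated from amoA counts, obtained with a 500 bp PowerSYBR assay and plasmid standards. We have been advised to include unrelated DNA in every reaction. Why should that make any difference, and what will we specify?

The mechanism is unknown. Extra DNA may block adsorption to plastic or bind excess dye, and some of the gain could reflect altered fluorescence curves. The effect itself is clear: DNA-poor standards amplify less efficiently than soil extracts, inflating counts despite an acceptable slope, and we would consequently spread too little soil. Carrier largely closes the efficiency gap and reduces the overestimate. We will add pUC19, checked against our primers, to the whole master mix at 0.05 ng/µL final, and calculate spreading rates only from those runs.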